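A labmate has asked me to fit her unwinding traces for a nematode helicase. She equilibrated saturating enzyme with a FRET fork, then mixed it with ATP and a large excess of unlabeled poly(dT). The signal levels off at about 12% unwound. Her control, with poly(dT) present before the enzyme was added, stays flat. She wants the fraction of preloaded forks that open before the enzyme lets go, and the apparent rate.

A plateau this low makes me think about mixing order. In multiple-turnover assays, letting a helicase sit on DNA before ATP arrives can understate its activity, and I would normally compare that with enzyme preincubated in ATP.

But her ATP arrived with excess poly(dT), which captures free protein, and the flat control shows that it works. This is a single-turnover measurement, and preloaded complexes are exactly what she is asking about. Starting with DNA would bring binding into the kinetics and answer a different question. Her design is right, and a small amplitude is unsurprising when the enzyme gets one attempt.

I'll do the ordinary analysis. I'll fit each trace to F(t) = A[1 − exp(−k·t)] and inspect the residuals, allowing a lag or second phase only if they demand it. Then I'll average the parameters across shots and give her the amplitude and apparent rate with their spread. I'll label the amplitude as the single-turnover yield of preformed complexes on this fork.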